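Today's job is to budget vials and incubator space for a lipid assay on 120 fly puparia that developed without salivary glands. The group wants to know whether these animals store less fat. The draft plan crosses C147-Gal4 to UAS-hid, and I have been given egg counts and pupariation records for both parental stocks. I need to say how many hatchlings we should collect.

Puparial yield is hatchlings multiplied by the fraction p that survive, which depends on everywhere hid is expressed. Parental records cannot predict it. C147 with hid yields no surviving larvae, probably from killing beyond the glands, so extra vials are unlikely to help. I will substitute GawB-derived hsp70-Gal4, whose constitutive gland activity permits ablation without heat shock. We will rear on fresh, moist yeast paste at 25°C, never reaching 30°C. Because p is unknown, I will measure it in a pilot, verify gland loss, and budget at least 120 divided by its lower confidence limit.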